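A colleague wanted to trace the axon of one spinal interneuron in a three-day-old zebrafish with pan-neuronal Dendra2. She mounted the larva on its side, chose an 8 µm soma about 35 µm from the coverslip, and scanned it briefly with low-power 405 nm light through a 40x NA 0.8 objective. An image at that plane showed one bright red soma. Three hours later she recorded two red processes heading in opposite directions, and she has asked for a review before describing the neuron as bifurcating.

Light at 405 nm converts Dendra2 all along its illumination cone, even at low power. Somata above and below hers may therefore be red without appearing in that single plane, and the second process could belong to one of them. She should repeat the labeling by primed conversion. Blue light creates an intermediate lasting milliseconds, and red light converts it, which probably explains why marking concentrates at the shared focus. An unmodified confocal is sufficient.

1. Change to an objective near NA 1.30, such as a 60x silicone lens. Even around NA 1.05, the zone is thicker than her soma.
2. Remount with the target ideally 20 µm from the coverslip and preferably within 50 µm. The axial width grows from about 4 to 8 µm over that range.
3. Measure power at the sample. Set 473 nm to 2–4 µW and 635 nm to 1–2 mW, near 1:500. Near-infrared light may not stay confined without extra optics.
4. Select the fastest scan, about 2 µs per pixel, since long dwell times broaden the zone.
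5. Focus on the middle of the soma and draw a 4–5 µm circle inside its borders. Scan with both lasers simultaneously for several seconds to a minute, checking with 559 nm excitation between bouts.
6. If the red is faint, continue longer or repeat in half an hour. A weak red laser may need several minutes. Do not increase the blue, which bleaches Dendra2.
7. Collect a z-stack and confirm from the side that only one soma is red. Use spare larvae to find the shortest exposure visible on the final imaging setup.
8. Wait 2–4 hours for the neurites to fill, then trace them.

The widths are derived from gels, and support in living fish consists of examples without success rates or physiology. She should verify every larva and check cell health before any functional work.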